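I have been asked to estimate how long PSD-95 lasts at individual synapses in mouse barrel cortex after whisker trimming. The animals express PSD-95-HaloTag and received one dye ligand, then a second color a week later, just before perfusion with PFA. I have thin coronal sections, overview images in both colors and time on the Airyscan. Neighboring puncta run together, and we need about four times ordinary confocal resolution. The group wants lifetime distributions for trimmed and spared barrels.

These two colors arise because the first dye marks existing protein and the second marks protein made since. Each lifetime therefore rests on dye amounts within one synapse. Airyscan gives me twofold better resolution, so I need only twofold expansion.

My reflex would be to soften with hot SDS and restrain swelling with PBS. But the dye is attached to the gel only through its protein, and denaturation or digestion could release both. I don't know how much would go, or whether it would cancel in a ratio. I will skip softening. Intact, lightly anchored tissue in this low-acrylate gel only doubles in pure water, so PBS would just cost resolution.

1. I anchor for 1 hour in 0.033 mg/ml acryloyl-X in PBS.
2. I shake sections on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO.
3. I polymerize in chambers for 1 hour at 37°C.
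4. I trim the gels and go straight into three 1-hour pure water washes at room temperature.
5. I mount in glass-bottom wells under a coverslip on four dabs of silicone grease.
6. I image by Airyscan with the 40×/1.2 water objective at about 57 × 57 × 230 nm.
7. I register channels, segment synapses, subtract local background and convert to concentrations using identically imaged standards.

With first-dye concentration P and second-dye concentration C, lifetime is −7 days / ln[P/(P + C)], assuming saturating labeling, steady abundance and exponential turnover.

Labs have mixed results in water, so one section goes first. I will measure landmarks, look for cracks and distortion, and compare summed, background-subtracted fluorescence in matched regions before and after. Voxels should be about eightfold dimmer from dilution alone.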